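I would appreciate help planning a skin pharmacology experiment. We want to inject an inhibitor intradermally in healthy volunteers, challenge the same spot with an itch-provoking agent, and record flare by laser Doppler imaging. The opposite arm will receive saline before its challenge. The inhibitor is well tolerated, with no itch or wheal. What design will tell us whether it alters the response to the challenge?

Start by measuring what the pretreatment does alone, because comfortable skin can still have markedly raised blood flow. Expect roughly 3 cm² of flare from 100 µl of saline, and about twice that if it contains 1 mg furosemide. Comparing only challenged sites could mistake such an excess for sensitisation.

1. Give inhibitor and equal-volume saline on opposite arms without a challenge, ideally at two doses. Score itch and wheal separately.
2. Image about 25 cm² beforehand and each minute for ten minutes afterwards.
3. Count contiguous pixels around the injection that exceed the site's baseline mean plus two standard deviations, and multiply by pixel area.
4. Follow each person's inhibitor-minus-saline difference over time, and see whether it rises with dose.
5. Repeat at fresh sites with the challenge, then subtract the unchallenged difference from the challenged difference.

The remainder estimates the change in responsiveness, although overlapping flares may not add neatly. Laboratories have not all found the same thing, so verify the background in a pilot and use its variability to choose your sample size.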